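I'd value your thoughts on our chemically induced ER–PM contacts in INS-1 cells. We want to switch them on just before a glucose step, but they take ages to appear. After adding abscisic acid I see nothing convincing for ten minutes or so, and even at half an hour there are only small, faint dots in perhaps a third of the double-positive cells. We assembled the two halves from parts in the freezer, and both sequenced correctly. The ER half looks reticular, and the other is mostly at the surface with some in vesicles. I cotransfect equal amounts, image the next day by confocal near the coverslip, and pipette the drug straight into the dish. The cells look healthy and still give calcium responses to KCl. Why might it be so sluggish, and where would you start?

I'd start with drug delivery. Abscisic acid is mostly charged at pH 7.4, enters cells slowly and needs far higher concentrations than rapamycin. Still, faint dots in a minority of cells at 30 minutes suggest room to improve.

1. Too little drug may be reaching the cells. A small addition mixes poorly in a dish. Make a fresh stock of the active (+) isomer, protect it from light, and exchange the bath for warm buffer containing 100 to 250 µM. Keep DMSO constant across conditions.

2. The halves may struggle to reach each other. Parts built for cytosolic recruitment often have short linkers, and short tethers form smaller contacts more slowly. Check that both binding domains face the cytosol, then add a rigid helical spacer of four to nine EAAAR repeats to each half. Longer spacers also make washout slower and less complete, so check recovery if you need reversal.

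3. The parts may be a poor match. A clean sequence can still be the wrong variant, so compare yours with the published ABI1 and PYL1 fragments. A receptor engineered for mandipropamid, for example, would need replacing.

4. The surface half may be limiting, especially with some in vesicles. Try two or three times as much of that plasmid as the ER one, and image at 48 hours.

For the quickest test, coexpress your surface half with a soluble fluorescent version of its partner and add premixed drug. Recruitment within a few minutes clears the drug and binding pair, pointing to reach or ratio. If it is slow, try 500 µM: improvement implicates delivery, while no change suggests the parts. Use TIRF if you can, because confocal easily loses small contacts against the ER behind them.

If onset stays slow, preincubate or switch to iLID, which forms contacts within minutes but is activated by 488 nm imaging. FKBP/FRB with a rapalog is another good option if you don't need reversal. Include a drug control without the tether, since abscisic acid itself may stimulate insulin secretion.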